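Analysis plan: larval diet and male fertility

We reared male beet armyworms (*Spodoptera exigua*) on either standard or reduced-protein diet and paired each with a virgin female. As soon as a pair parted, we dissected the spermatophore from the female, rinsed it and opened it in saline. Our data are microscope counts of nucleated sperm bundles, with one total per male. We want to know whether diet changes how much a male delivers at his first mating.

We will compare the counts between diets as collected. Dissection from females becomes a concern when proteins or their cleavage must be attributed to the male, because her secretions may survive rinsing. For those questions, we would remove her five minutes into copulation and let him finish the spermatophore outside her. Here we are counting sperm, and a previously unmated female supplies none. Completed matings also measure the actual delivery that interests us. We will therefore report the difference in mean bundle count with a 95% confidence interval, treating each male as one replicate.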